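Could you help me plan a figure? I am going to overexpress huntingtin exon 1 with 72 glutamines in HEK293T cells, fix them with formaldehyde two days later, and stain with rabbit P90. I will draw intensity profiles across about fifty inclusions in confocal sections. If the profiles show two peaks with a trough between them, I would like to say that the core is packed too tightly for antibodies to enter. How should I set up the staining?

A two-peaked profile arises whenever your antibody labels the rim more strongly than the middle, and that depends on the antibody you pick. In fixed HEK293T cells expressing this 72-glutamine protein, P90 gives rings, while PHP9, a mouse antibody to huntingtin's proline repeats, fills the same inclusions. A P90 trough therefore cannot show that antibodies are shut out.

Build the figure around both antibodies. Order PHP9 specifically, because PHP7 and PHP8 bind the same site but stain these inclusions only faintly at 72 glutamines. Keep P90, since PHP9 shows diffuse protein poorly and seems to miss some inclusions.

1. Prepare untransfected coverslips alongside the transfected ones to show background.
2. Fix for 10 minutes in 3.7% formaldehyde, with no epitope retrieval.
3. Block for 1 hour in 1% bovine serum albumin, 5% donkey serum and 0.1% Triton X-100.
4. Apply P90 at 0.5 μg/ml together with PHP9 at 3–4 μg/ml overnight at 4 °C.
5. Wash, then apply distinguishable anti-rabbit and anti-mouse secondaries at 1:400 for 2 hours at room temperature.
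6. Take confocal sections through the inclusion centers, and draw each profile along the same line in both channels.

Where PHP9 is bright across the P90 trough, write that staining is antibody-dependent and that the core is neither empty nor closed to all antibodies. Leave the mechanism out of the legend, as the reason for the difference is unknown. If both antibodies fill the same inclusions, either is enough to image inclusions in your material.

If both profiles have troughs, or PHP9 is too weak to read, you still have no evidence of a sealed core. In that event, make no statement about the interior, and try another clone or epitope retrieval on spare coverslips.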